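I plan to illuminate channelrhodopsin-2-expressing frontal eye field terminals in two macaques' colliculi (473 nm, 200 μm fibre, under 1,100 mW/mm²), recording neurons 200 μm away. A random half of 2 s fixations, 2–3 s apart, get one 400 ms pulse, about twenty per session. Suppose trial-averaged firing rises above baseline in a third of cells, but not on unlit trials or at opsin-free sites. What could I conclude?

Let's start at the fibre tip. Its area is about 0.031 mm², so we deliver at most 35 mW, or 14 mJ per pulse. A little is absorbed by channelrhodopsin, and nearly all the rest becomes heat. We might get transient local warming of very roughly a degree or two, which can alter firing, but twenty pulses spaced seconds apart will accumulate little. Some light could also escape to the retina or strike the electrode. All these routes work without opsin, so if they were big enough to explain our responses, we should see them at comparably lit opsin-free sites. We don't.

Next we follow the useful photons. They depolarise frontal eye field axons, which release glutamate onto collicular cells. Spikes can also travel backwards to the cortex and along collaterals, and 400 ms leaves ample time for interneurons to join in. That limits what we can say about the wiring, but the drive still starts in the illuminated axons, and local release is the simplest explanation for excitation 200 μm away.

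Finally, spikes become an average. Unlit trials account for changes during fixation itself. With twenty pulses we leave weak or very brief responses behind, along with inputs that were unlabelled or poorly lit, so a third is our detection rate under these conditions.

We can conclude that opsin-dependent activation of frontal eye field axons is sufficient to raise firing in a subset of collicular neurons during fixation. We can't assume that every responder is monosynaptically connected, or that the others lack this input.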